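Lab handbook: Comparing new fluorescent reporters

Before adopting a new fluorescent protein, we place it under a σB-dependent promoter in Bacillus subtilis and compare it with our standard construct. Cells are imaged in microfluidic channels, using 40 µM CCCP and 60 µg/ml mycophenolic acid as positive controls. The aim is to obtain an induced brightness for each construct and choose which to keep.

These traces arise as cells make and mature fluorescent protein after σB activation, so their timing depends on the inducer. CCCP gives a passing signal, half-maximal near 20 minutes. Mycophenolic acid gives a persistent one, half-maximal near 190 minutes.

1. Record mycophenolic acid for at least ten hours after arrival, because an early reading makes good constructs look dim.
2. Locate each construct's plateau, where (mean − baseline)/(maximum − baseline) stays above 0.9. Timing may shift with the protein and device.
3. Average four to six frames there and subtract baseline to obtain induced brightness.
4. Read CCCP at its peak, since waiting loses signal.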